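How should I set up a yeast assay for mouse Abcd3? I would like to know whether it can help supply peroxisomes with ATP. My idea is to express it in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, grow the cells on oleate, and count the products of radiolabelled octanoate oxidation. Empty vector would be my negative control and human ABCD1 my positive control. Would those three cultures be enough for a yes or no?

Make it six, with each strain grown on both oleate and ethanol. Human ABCD3, like human ABCD2, increases octanoate oxidation in this mutant after ethanol growth but shows no significant increase after oleate growth. Your mouse protein could be missed in the same way. ABCD1 would not warn you, since it works on either medium.

For the extra cultures, use 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, your supplements and 2% ethanol, with no oleate or Tween 80. Grow them overnight at 28°C and assay both sets side by side. Always judge Abcd3 against empty vector from the same medium.

If neither medium gives a gain, check that the protein is expressed and reaches peroxisomes. If either does, keep that medium and use it to measure peroxisomal ATP, because oxidation also depends on CoA. Try a peroxisome-targeted ATeam sensor first, with nonbinding and cytosolic controls, and claim ATP uptake only if the level exceeds that in empty-vector cells.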